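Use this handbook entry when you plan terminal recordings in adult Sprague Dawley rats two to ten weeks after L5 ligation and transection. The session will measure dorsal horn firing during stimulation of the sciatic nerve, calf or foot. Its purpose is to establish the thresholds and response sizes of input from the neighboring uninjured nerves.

1. Inspect the ligature's ventral side under a dissecting microscope. L5 regrows around the tie as an easily missed strand, conducting from the sciatic nerve by two weeks and reaching the foot by three to four.

2. Just before recording, free and re-cut the stump and all regrowth at the original site, because this abolishes evoked L5 responses.

3. If you omit the cut, confirm that sciatic stimulation activates the L4 root but not L5, because appearance cannot prove disconnection.

4. Assign responses solely to spared afferents only after step 2 or 3.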